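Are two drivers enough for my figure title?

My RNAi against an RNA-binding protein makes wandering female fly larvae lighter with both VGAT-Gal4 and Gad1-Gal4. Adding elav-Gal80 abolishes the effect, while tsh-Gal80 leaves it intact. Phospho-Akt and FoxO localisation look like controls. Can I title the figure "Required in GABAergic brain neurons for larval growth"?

Not yet. Assuming you have the usual stocks, their larval patterns differ and overlap only partly with GABA. VGAT-Gal4 also hits the insulin-producing cells (IPCs) and Gad1-Gal4 doesn't, so you might be seeing two separate effects. IPCs are brain neurons and would give exactly your Gal80 results. They also appear able to change size with insulin markers looking fine.

Co-stain your reporter crosses for Ilp2 and GABA, and add an Ilp2-Gal4 knockdown. Then build VGAT-Gal4, UAS-RNAi, Ilp2-LexA, LexAop-Gal80 larvae. Weigh them beside the original knockdown, each with its own controls, keeping the sexes separate. Full rescue points to IPCs, partial rescue to multiple sites, and no rescue to other cells.

Check that your protein actually returns in IPCs, because patchy protection resembles a second site and this trick is borrowed from Ilp2-Gal4. Your gene may turn out not to act there at all.

Meanwhile, use "Required in Gad1-Gal4-expressing cells". Your original title needs an intersection that pins the effect on cells you have stained for GABA.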